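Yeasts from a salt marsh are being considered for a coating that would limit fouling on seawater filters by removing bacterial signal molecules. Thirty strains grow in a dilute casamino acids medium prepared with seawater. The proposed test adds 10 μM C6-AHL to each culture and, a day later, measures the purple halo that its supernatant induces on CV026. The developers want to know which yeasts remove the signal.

A halo requires both intact AHL and a reporter able to respond. It can therefore vanish because cells remove the signal, because the liquid inactivates it, or because the liquid hinders the reporter. Only the first route says anything about yeast.

As a simple model, write the apparent signal as S = A × m × c. Here A is the starting dose, m is the fraction still detectable after incubation in the liquid alone, and c is the fraction spared by the cells. A cell-free control gives A × m, so comparison with it reveals c. However, seawater casamino acids medium can push m so low that neither tube gives a halo. Every yeast then looks effective, and no correction can recover c. Whether alkalinity or reporter interference is responsible remains uncertain, so buffering may fail. Replacing the liquid addresses both possibilities, which leads to this procedure.

1. Establish that AHL incubated in cell-free phosphate-buffered saline (PBS) gives a strong halo.
2. Grow the yeasts to turbidity in their own medium.
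3. Spin 0.5 mL at 7,000 × g for 5 minutes, discard all the medium, and rinse with PBS.
4. Take up the cells in 0.5 mL of PBS containing 10 μM C6-AHL.
5. Shake for up to 24 hours at 30°C and 150 rpm, with matching cell-free tubes containing and lacking AHL.
6. Require a final pH below 7.5, then spin out the cells.
7. Dispense equal volumes into 6 mm wells in LB agar topped with 5 mL of 0.7% agar containing overnight CV026 at 1:100. Compare halos after 24 hours at 30°C, provided the AHL control is purple.
8. Retest candidates after 15 minutes at 100°C. Persistent loss points to adsorption or heat-stable activity.
9. Extract with ethyl acetate and quantify by liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

Yeasts that need more salt or rely on previously secreted enzymes may be missed. Any saltier buffer must also pass step 1.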